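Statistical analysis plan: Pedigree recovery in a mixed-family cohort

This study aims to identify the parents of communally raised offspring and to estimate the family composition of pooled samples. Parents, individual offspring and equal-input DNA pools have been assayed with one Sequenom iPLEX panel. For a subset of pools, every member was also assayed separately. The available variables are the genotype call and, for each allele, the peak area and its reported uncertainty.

**Signal adjustment.** All samples will be analysed using x = area_A − uncertainty_A and y = area_B − uncertainty_B. Using uncertainty solely as a quality filter would leave in place the small areas often credited to absent alleles. These draw homozygotes toward heterozygotes, most strongly at low intensity. Subtraction can substantially reduce this scatter and leaves heterozygotes almost unchanged.

**Scoring.** Results with x + y below a provisional threshold of 3 will be set to missing. Uncalled assays will be reviewed to refine the threshold and retained where signal is adequate. Any negative values still present will become zero. The B-allele proportion will be p = atan2(y, x)/(π/2), in radians. Genotype-specific means and standard deviations will be estimated per SNP from all called individuals.

**Pool calibration.** Frequency will be a piecewise linear function of p, equal to 0 at or below the AA mean, 0.5 at the AB mean, and 1 at or above the BB mean. An adjustment based only on heterozygotes is inadequate because homozygote means may lie well inside the scale. With AA at 0.2 and AB at 0.5, for example, it would assign substantial B frequency to a pool containing only A.

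**Family composition.** Calibrated frequencies will be regressed on parental mean frequencies by nonnegative least squares, with coefficients rescaled to sum to one. SNP weights will be squared Welch t-statistics between the two clusters enclosing the pool's p, since greater separation predicts less error.

**Parentage.** Genotype probabilities will be the three class-specific normal densities at an individual's p, normalised. Assignment will be repeated with a 1% genotype error rate, as tight distributions can make a single mismatch decisive. Neither model is established as preferable, but error will be allowed for if heterozygotes show complete peak loss.

**Verification.** Support for subtraction is limited to cluster appearance, and the angular scale has no demonstrated advantage over a ratio. We will confirm tightening by plotting sqrt(x² + y²) against p with and without adjustment. Pool frequencies will be compared with member genotypes, with attention to rare alleles whose faint peaks might be removed.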